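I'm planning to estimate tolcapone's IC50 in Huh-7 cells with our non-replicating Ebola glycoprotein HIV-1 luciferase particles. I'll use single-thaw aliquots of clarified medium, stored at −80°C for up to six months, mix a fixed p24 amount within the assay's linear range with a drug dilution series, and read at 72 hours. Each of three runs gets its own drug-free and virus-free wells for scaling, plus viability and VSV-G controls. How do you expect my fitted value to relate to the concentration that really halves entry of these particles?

A wrong IC50 with clean controls would require something that changes the shape or position of the Ebola glycoprotein curve while sparing the cells and the VSV-G signal. Toxicity, luciferase inhibition and effects on reverse transcription or integration are poor candidates, because the viability and VSV-G controls would reveal them over the same doses and exposure.

Storage is one step those controls do not directly examine. Particles can lose infectivity while retaining p24, so a late run could give less light from the same nominal input. However, each run is scaled to its own drug-free and virus-free wells. If half the particles died, treated and untreated signals would both halve, leaving the midpoint unchanged. To matter, decay would have to push the signal close to background or leave survivors with different drug sensitivity. Neither is likely for single-thaw aliquots held at −80°C for six months, and a collapsing signal would be obvious in the raw counts.

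The other unseen step is drug binding in the medium. Clarified supernatant contains shed glycoprotein and inactive particles, but these would need to approach the drug concentration to deplete it. As a rough estimate, they are nanomolar or lower, against a likely micromolar dose range. Serum albumin does bind tolcapone strongly, so the free concentration may be well below the amount added. That affects comparisons between media, but it does not make the nominal IC50 wrong for this medium, provided serum content is constant across wells and runs.

The fitted value should therefore be a good estimate of the added concentration that halves entry of these particles under these conditions, with ordinary run-to-run scatter and no systematic drift from storage. This holds provided the dilution series brackets the midpoint and viability and VSV-G signals remain essentially intact there.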